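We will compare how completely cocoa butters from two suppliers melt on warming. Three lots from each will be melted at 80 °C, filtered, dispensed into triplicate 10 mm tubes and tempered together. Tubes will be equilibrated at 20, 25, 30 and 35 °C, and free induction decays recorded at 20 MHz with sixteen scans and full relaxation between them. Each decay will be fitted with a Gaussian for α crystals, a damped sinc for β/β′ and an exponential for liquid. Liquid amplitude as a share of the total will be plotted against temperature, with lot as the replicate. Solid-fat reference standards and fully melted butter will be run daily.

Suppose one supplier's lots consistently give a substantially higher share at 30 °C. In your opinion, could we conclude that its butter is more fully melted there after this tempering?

The quantity carrying this conclusion is the liquid share, so I want to know what could raise it without more fat being melted. My first thought is the crystal fit. The Gaussian and damped sinc both decay quickly and can trade amplitude, making the split between polymorphs uncertain. However, both count as solid. The liquid signal persists long after they have vanished, so exchanging amplitude between them should barely affect the share.

Receiver dead time is a related concern, because the solid signal must be extrapolated back to time zero, and different crystal forms could extrapolate slightly differently. The fit allows for their different shapes, though, and the daily standards check the instrument's response. At 30 °C, little α should survive anyway. Any remaining error could matter for a marginal difference, but is unlikely to create a substantial, consistent one.

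Next I consider whether the signal represents the two phases fairly. Crystalline fat can recover slowly between scans, which would inflate the liquid share, but you allow full relaxation. Solid and liquid triglycerides contain nearly the same amount of hydrogen per gram, and taking a ratio within each tube largely cancels filling and temperature effects on amplitude. Filtered butter should contain too little water or cocoa material to matter, and the fully melted sample checks for a spurious solid component.

Finally, cocoa butter remembers its thermal history and melts steeply near 30 °C. Heating to 80 °C erases earlier crystals, while shared tempering and equilibration put the suppliers on equal terms. Their butters might still form different polymorphs, but that would be a real reason for different melting after this treatment, which is all you are claiming.

I would go ahead as planned and conclude that, for the lots tested, that supplier's butter is more fully melted at 30 °C after this tempering. I am quite confident in that reading, and I judge the risk of a fitting artefact explaining the difference to be low.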